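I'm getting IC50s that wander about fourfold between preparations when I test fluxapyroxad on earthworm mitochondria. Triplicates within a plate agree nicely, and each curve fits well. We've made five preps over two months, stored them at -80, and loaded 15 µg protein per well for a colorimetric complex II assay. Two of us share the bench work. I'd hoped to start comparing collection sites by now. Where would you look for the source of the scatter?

I'd first suspect differences between preps, since 15 µg of protein can contain varying amounts of enzyme and of lipid that soaks up fluxapyroxad. Have both operators test all five preps on the same day with one fresh dilution series, then repeat with their own dilutions.

- If differences follow the prep, load equal uninhibited, malonate-sensitive activity instead of equal protein. Also try 5, 15 and 30 µg. A rising IC50 suggests inhibitor depletion, so load less, wash pellets again and standardise gut clearance.
- If they follow the operator, align dilution technique and timing, including a ten-minute succinate preactivation.
- If they vanish, suspect earlier stocks or quinone concentrations, and use single-use aliquots.
- If they track storage age, compare a fresh prep and standardise freezer time.

Any added quinone competes with fluxapyroxad, so consider succinate:cytochrome c reductase, which needs none. Much weaker inhibition with glycerol-3-phosphate as substrate excludes complex III as the cause.

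Start comparing sites once a pooled reference repeats within about twofold, using several independent preps per site.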